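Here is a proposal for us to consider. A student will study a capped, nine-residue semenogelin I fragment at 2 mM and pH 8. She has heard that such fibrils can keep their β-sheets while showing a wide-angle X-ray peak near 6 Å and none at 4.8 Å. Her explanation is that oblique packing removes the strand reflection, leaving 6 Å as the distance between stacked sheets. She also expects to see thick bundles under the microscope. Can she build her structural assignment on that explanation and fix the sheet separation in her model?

Notice that her whole packing model would rest on one unassigned peak. Her explanation is possible. Reflections depend on the entire lattice, and some alanine-rich peptides stack their sheets about 5.5 Å apart. But the strand peak might simply be too weak to detect in a dilute, partly disordered sample, with the 6 Å peak coming from another spacing or a coexisting crystalline form. Bundles would support altered packing without telling her which spacing she had measured.

What she can establish is whether there are β-sheets. She should exchange trifluoroacetate for chloride, since it obscures the amide I region, and divide one D₂O preparation between infrared and X-ray measurements on the same day, with aggregates in each beam. A strong, narrow band near 1620 cm⁻¹ indicates sheets. Should the 4.8 Å peak appear, she should suspect that preparation or weak signal accounts for its absence in other samples.

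So she should base her assignment on infrared, mention stacking only as a tentative interpretation, and leave the sheet separation unfixed.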